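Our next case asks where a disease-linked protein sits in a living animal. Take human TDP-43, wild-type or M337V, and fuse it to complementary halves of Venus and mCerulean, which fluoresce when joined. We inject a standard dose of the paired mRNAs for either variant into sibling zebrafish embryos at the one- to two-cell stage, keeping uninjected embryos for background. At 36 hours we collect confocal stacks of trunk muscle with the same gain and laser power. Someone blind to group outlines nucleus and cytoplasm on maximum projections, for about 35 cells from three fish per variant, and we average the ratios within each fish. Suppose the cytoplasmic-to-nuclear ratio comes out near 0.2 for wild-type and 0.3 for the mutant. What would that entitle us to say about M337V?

We might worry that maximum projections mix cytoplasmic and nuclear signal, but both variants share that treatment, and blind outlining guards against favouring either. Replication matters more. Our sample is three fish per variant, however many cells we measure, and injected embryos vary in expression. Fish means clustered within a few hundredths would make the gap convincing, whereas a scatter of about 0.1 could produce it by chance. We also see only molecules whose tags have joined. Provided the individual fish separate clearly at similar overall brightness, we can say that M337V modestly shifts complemented TDP-43 towards the cytoplasm in embryonic muscle, while the signal remains strongest in the nucleus.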